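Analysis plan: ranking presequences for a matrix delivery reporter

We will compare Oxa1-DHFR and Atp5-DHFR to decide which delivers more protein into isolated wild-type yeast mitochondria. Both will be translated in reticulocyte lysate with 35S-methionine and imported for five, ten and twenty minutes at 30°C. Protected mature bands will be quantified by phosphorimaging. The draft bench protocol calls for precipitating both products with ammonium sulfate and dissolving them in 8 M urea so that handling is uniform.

Oxa1 is a strong presequence and Atp5 a weak one, so identical denaturation can shift them in opposite directions and hide their difference. Precipitation and urea tend to help Atp5-DHFR but impair Oxa1-DHFR, probably by removing its lysate targeting factors. The primary comparison will therefore use untreated, undiluted translations added directly to prewarmed mitochondria. Denatured portions of the same translations will be analysed separately. For later loading experiments, Oxa1-DHFR will remain in lysate, and urea will be adopted only for a construct whose absolute protected signal it increases.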